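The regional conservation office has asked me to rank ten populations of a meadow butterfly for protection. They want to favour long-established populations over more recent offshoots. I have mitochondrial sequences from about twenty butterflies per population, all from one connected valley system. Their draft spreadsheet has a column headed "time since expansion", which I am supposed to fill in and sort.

I should inspect the mismatch distributions, population by population and pooled across the valleys, before ranking anything by τ. If two expansions left two nonzero peaks, chance can decide which dominates in a given meadow. Arlequin's spatial model tends to fit that one and may still pass. I could then label populations "ancient" and "recent" when they share one history, and misdirect the money.

Beside each τ, I will note which peak the fitted curve follows and which it skips. If the pooled peaks recur within populations, or the estimates split into two camps, I will run 1,000 spatial coalescent replicates each for single and successive expansions, sampled as ours were. Beyond comparing means and 95% envelopes, I need to examine individual replicates. If one shared history reproduces our scatter, that scatter cannot justify a ranking.

In that case, I will give the office a regional date range for each supported peak and suggest other criteria. Even those dates would be tentative, since old subdivision can leave similar peaks. A haplotype map and nuclear markers would help me check.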